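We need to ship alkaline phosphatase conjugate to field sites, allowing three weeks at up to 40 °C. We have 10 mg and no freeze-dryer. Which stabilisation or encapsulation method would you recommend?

I would dry it in trehalose as single-use aliquots. This needs only a desiccator, and the sugar glass protects both the enzyme and its binding partner while dissolving readily in the field.

Exchange the conjugate into 10 to 20 mM Tris, pH 7.5 to 8, with 1 mM magnesium chloride and 0.1 mM zinc chloride, then add trehalose to 10% and BSA to 0.5%. Aim for 0.1 to 1 mg/mL conjugate. Avoid phosphate, which inhibits the enzyme, and EDTA, which strips its metals.

Dry 10 to 20 µL portions in open polypropylene tubes over fresh desiccant at room temperature for about 48 hours, finishing under gentle vacuum if available. You want a hard, clear film. Cap the tubes and heat-seal them in foil pouches with desiccant and a humidity card. Packaging matters most, because damp trehalose softens and loses its protection at 40 °C. On site, add Tris-buffered saline, wait ten minutes, mix gently and use that day.

Commit only about 0.5 mg at first. Compare it with refrigerated stock straight after drying and after one, two and three weeks at 40 °C in the final packaging. Use the real assay, since enzyme activity can survive when binding has failed. An immediate loss points to the formulation or drying step, while a steady decline suggests moisture. If you can't wait for the trial, hold matching tubes at 40 °C and send a positive control with the shipment.

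A commercial alkaline phosphatase conjugate stabiliser is the best alternative if users need a ready-made liquid, and is worth testing alongside, though supplier data often stop at 37 °C. I wouldn't rely on glycerol at this temperature. Ensilication is a poor fit because the usual acidic fluoride release is hazardous in the field and can inactivate this enzyme. If neither trehalose nor the stabiliser passes, use a cold-chain courier that replenishes the coolant.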